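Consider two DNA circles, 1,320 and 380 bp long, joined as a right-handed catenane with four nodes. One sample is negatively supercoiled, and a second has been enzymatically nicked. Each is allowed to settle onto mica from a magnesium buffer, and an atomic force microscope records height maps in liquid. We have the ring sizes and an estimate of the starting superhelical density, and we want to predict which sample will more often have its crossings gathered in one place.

A closed ring obeys ΔLk = ΔTw + Wr. At a superhelical density of −0.05, the larger circle has ΔLk ≈ −0.05 × 1,320 / 10.5 ≈ −6. In solution, much of this is writhe, suggesting a compact molecule.

The microscope, however, sees adsorbed DNA. With Mg²⁺, most plectonemic crossings disappear, so Wr approaches zero and ΔTw approaches ΔLk. The ring can lie open while still strained.

Now add the right-handed link, which favors a positive loop encircled by the small ring. Such a loop has Wr near +1. In the closed circle, it requires ΔTw ≈ −6 − 1 = −7. Since elastic twist energy grows as ΔTw², looping is penalized. A nicked circle swivels and avoids that penalty. Hence the nicked sample should cluster more often.

Check the premise by counting crossings on supercoiled and nicked unlinked plasmids in the same buffer. Then classify all catenanes, including untraceable ones, by crossing regions and branches.

This argument is plausible but not independently confirmed. Do not assume its conclusion for left-handed links, much larger rings or more adhesive surfaces.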